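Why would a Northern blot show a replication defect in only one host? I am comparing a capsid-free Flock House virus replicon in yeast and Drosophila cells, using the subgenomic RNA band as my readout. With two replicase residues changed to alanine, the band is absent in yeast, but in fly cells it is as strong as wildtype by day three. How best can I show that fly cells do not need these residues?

Most people would repeat the blot and quantify the bands, but the probe detects mutant and revertant RNA alike. Wildtype sequence can take over within three days, even without spread, disguising a requirement both hosts share.

Sequence first. Amplify across both codons by RT-PCR from DNase-treated input and daily fly samples, with a control lacking reverse transcriptase. At each changed base, divide the wildtype peak height by the total. If that fraction climbs, the residues matter in flies too, and band intensity does not measure mutant fitness. Repeat from a freshly verified clone to check for contamination.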